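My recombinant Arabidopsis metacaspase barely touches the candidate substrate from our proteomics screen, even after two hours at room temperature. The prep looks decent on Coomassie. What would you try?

My best bet is that the buffer isn't activating the enzyme. AtMC4 and most other type II metacaspases need millimolar calcium, so try 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM calcium chloride and 5 mM fresh DTT, avoiding phosphate and chelators. AtMC9 is calcium independent and needs acidic conditions, so use MES at pH 5.5 with DTT. Type I enzymes are often poorly active as recombinant proteins, and removing the prodomain may help.

Next I would suspect an inactive prep, which can look fine on Coomassie. Test it with a known protein substrate or about 50 µM of a fluorogenic metacaspase peptide with arginine at P1, since caspase substrates won't work. Autoprocessing on a gel after 10 to 30 minutes in activation buffer is also a useful sign. If both tests fail, purify again quickly and cold, without calcium or inhibitors such as leupeptin, and freeze single-use aliquots. With AtMC4, add calcium last, with substrate already present, because the activated enzyme soon digests itself.

If the control is cleaved, try about 2 µM candidate with 20, 100 and 500 nM enzyme at 30 °C, sampling at 0, 10, 30 and 90 minutes. Include substrate alone, enzyme alone and ideally the catalytic cysteine mutant. Check where the predicted cut falls, because losing a few terminal residues may be invisible on a gel. Intact mass or a blot for a tag at that end would reveal it.

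If active enzyme still leaves it intact, the site may be buried in your recombinant protein or depend on a partner or modification. Try a synthetic peptide spanning the site, or substrate made by in vitro translation. The fallback is coexpression in protoplasts with active or inactive metacaspase, alongside a P1 alanine mutant of the candidate. The hit could also be indirect, particularly if the mapped cut doesn't follow arginine or lysine.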